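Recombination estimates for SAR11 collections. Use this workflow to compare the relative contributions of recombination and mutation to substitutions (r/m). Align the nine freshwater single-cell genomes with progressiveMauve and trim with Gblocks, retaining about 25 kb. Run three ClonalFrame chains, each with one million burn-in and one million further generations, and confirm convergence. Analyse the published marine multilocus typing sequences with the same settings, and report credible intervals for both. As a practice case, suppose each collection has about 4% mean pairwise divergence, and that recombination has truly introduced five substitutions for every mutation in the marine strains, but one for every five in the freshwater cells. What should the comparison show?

ClonalFrame reconstructs a clonal genealogy and explains the changes along each branch as either scattered point mutations or clustered substitutions brought in by recombination. The resulting r/m compares the numbers of substitutions from those two sources. It differs from rho/theta, which compares the numbers of events, because one import can change many sites.

Imports are easier to recognise when they carry more differences, so a more divergent collection could appear to recombine more. That would require an appreciable difference in divergence, and here both collections are at about 4%. Two sequences differ at roughly 20 sites per 500 bases in either set, and at roughly 1,000 sites across the freshwater alignment. Both provide ample variation, and unequal divergence cannot account for a 25-fold contrast.

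The comparison should therefore show a much higher r/m in the marine strains. Expect a marine estimate well above 1, in the region of 5, and a freshwater estimate below 1, in the region of 0.2. These correspond to recombination supplying about 83% and 17% of substitutions, respectively. The estimates will not match the true values exactly, and the marine interval may be fairly broad because typing loci are short and frequent recombination obscures the genealogy. With a gap this large, the 95% credible intervals should nevertheless be clearly separated.

For each collection, confirm that the three chains settle on the same distribution, with Gelman-Rubin statistics below about 1.1, and then pool the samples taken after burn-in. Report the posterior median and 95% credible interval alongside the number of sequences, alignment length and mean divergence.

The conclusion for this practice case is that recombination dominates sequence change in the marine collection, whereas mutation dominates in the freshwater cells, with r/m differing by roughly an order of magnitude or more.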